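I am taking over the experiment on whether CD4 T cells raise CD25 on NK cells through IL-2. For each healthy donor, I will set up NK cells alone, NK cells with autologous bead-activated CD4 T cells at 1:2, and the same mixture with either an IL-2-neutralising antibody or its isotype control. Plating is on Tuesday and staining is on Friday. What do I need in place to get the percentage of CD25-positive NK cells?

I should label the NK cells with CFSE on Tuesday, before mixing, and find them by that label on Friday. After three days with these T cells, about 5–40% of NK cells stain CD3-positive and many are dim for CD4, despite keeping CD56, CD16 and NKp46. A double-negative gate would cut them out of my denominator while leaving the NK-only wells almost intact.

Tuesday therefore starts with a purity stain, because leftover T cells would become fluorescent as well. Then all the NK cells, including the controls, get 5 µM CFSE for 10 minutes at room temperature and a wash.

On Friday I'll resuspend thoroughly, stain, and select live, CFSE-positive singlets. CD3-positive and CD4-dim cells stay in. Anything matching the T cells for CD4 brightness gets set aside as a possible doublet or contaminant, which matters because activated T cells carry abundant CD25.

Whether the old gate would overstate or understate CD25 induction is unsettled. My reason for switching is that the dye separates the cells without sacrificing part of the NK population. All four conditions will use the CFSE gate.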